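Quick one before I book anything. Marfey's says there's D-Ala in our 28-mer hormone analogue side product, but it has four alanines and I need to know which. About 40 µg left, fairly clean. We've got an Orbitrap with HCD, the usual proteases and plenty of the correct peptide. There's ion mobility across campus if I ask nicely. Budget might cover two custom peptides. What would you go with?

I'd digest it beside the correct peptide and find which fragment shifts on LC, saving the custom peptides for confirmation. Your 40 µg is roughly 13 nmol, which is plenty.

Choose proteases that put the alanines in separate pieces, and digest 2 µg of each peptide at about 1:50 for four hours at 37 °C. Run them separately and mixed 1:1 on a shallow C18 gradient, around 0.5% acetonitrile per minute. The fragment that doubles in the mixture carries the D-Ala. Watch for missed cleavages too, since a D residue often blocks cutting nearby.

If that piece holds two alanines, try a second protease or, for central sites, compare about twenty HCD spectra of each intact peptide near 20% normalised collision energy. Start with the higher abundant charge, probably 4+, since a lower one can fragment well yet hide the site. Normalise to total matched fragment intensity and find the doubly charged y ion with the largest significant gain. The D-Ala tends to lie one or two residues before that cleavage. This may not hold for your sequence, so treat it as a pointer, and a flat result as inconclusive.

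Then order the two best candidates as short digest fragments, which are cheaper and usually separate better than 28-mers. Coinject each with the digest, looking for one to coelute and the other to separate.

Ask for ion mobility if LC can't resolve the pieces or the alanines can't be separated. You'd want an instrument that fragments before the mobility stage, so that shifts along the fragment series bracket the site. Keep half your sample frozen for that.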